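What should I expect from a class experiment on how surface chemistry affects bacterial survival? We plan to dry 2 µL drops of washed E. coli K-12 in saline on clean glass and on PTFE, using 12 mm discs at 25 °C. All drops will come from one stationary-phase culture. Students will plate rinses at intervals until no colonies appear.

Growth phase is the first thing people tend to query, and your single culture settles it. But your two supports will spread the same delivery to different extents. Whenever that happens, the amount per unit area changes along with the support, and either could drive the outcome.

The cells will be huddled on PTFE and scattered over several times the area on glass. Dried viruses on glass stay infectious longer at higher density. For bacteria I can only suspect the same, but I'd tentatively expect PTFE to give longer survival, which students could mistake for a chemical effect.

Identical drops on these discs aren't equivalent inocula, so have the class match viable cells per wetted area. Photograph drops beside a ruler, then set each concentration to target density × footprint / 2 µL. If the glass spot is five times larger, it needs five times the concentration. Note the unequal totals and drying times, and include a tenfold dilution on each material. Plot log survival time against log density: one shared curve would suggest that density explains the ranking.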